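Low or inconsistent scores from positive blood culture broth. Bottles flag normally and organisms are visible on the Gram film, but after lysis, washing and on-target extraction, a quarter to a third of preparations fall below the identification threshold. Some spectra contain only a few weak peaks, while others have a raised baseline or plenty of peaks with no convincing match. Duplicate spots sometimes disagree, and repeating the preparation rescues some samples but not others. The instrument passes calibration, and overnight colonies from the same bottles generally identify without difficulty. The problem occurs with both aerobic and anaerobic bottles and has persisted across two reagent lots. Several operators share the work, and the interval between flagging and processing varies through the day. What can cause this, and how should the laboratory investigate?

The likeliest cause is variable pellet recovery and cleanliness, since good calibration and colony results largely clear the instrument and library.

Sparse, weak peaks suggest too few cells or incomplete extraction. Mix the bottle well, aspirate carefully with a fine tip, and use more broth for small pellets. Gram-positives and yeasts often need full ethanol, formic acid and acetonitrile extraction.

A raised baseline or many unmatched peaks suggests residual blood protein or detergent. Add a wash and remove all the supernatant, especially when the same peaks recur across different species. Check the subculture too, because mixed growth also gives rich spectra that match poorly. Disagreeing duplicates point to uneven loading, so homogenise the pellet and spot it thinly.

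To separate these, take about ten bottles, including recent failures, and split each between the current method, an extra wash and tube extraction, spotting in duplicate. Rescue by washing indicates carryover, rescue by extraction alone suggests poor protein release, and a barely visible pellet indicates low recovery. Have two operators process the same bottles to expose differences in technique. Log organism, operator and time since flagging, as delay changes biomass and allows pneumococci to autolyse.

If one species keeps failing, consider the lysis buffer. Alkaline Brij 97/CAPS with filtration may lyse and lose Neisseria meningitidis and even thick-walled Cutibacterium acnes, which stronger extraction cannot rescue. This varies between laboratories, so check by processing a colony suspension with your buffer and with saline. If only the buffer portion fails, identify that species from subculture.

Then standardise the best method, with timed lysis. Meanwhile, inoculate a prewarmed plate from every bottle so that most failures can be identified from four to six hours of growth, allowing longer for yeasts and anaerobes.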